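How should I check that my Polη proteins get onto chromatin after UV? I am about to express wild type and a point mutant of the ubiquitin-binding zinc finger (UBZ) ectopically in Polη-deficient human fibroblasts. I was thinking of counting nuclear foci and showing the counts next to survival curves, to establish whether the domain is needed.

Use fractionation, and add a construct before you start. A UBZ point mutant can show weak chromatin accumulation and poor survival even though Polη cut back to residues 1–511, with an artificial C-terminal nuclear localization signal, reaches chromatin and gives substantial rescue without any UBZ. Run both, matching expression and localization signals.

Also include a full-length mutant of PIP2, a PCNA-binding motif lost in the shortened protein. PIP2 mutants associate with chromatin but make no foci, which is why your counts would not answer the question.

Give the cells 15 J/m² UVC and collect them 3 hours later. Extract in 0.5% NP-40 with 150 mM KCl, keep the pellet, and treat it with 2.5 U micrococcal nuclease for 10 minutes at room temperature. Blot the released material beside whole-cell samples, using an antibody that recognizes every construct.

Read the blots together with survival. The shortened protein might bypass a real need for ubiquitin binding, so it cannot settle the matter alone. If it rescues and the point mutant does not, report the requirement as construct-dependent and test another substitution.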